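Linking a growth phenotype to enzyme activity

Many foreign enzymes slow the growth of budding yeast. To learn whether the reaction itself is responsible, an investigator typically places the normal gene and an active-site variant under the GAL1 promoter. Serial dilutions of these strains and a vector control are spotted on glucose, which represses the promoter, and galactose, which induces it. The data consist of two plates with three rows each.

The plates are best understood as a small dose and a very large one. For a powerful catalyst, the amount escaping repression can suffice to impair growth. At the large dose, even a crippled variant may exceed what cells tolerate. Equal inhibition on galactose therefore does not establish independence from catalysis.

Fresh, independent transformants are grown in selective glucose, adjusted to an OD600 of 1.0 and diluted fivefold. Spots of 4 µL are incubated at 30°C for three to five days. Glucose is read before galactose, each against its vector row, and the conclusion comes from whichever plate lets the variant grow while inhibiting the normal enzyme. A displacement of k spots represents about 5^k-fold. If both strains fail only on galactose, intermediate expression is needed. If both fail on glucose, expression must be reduced.

The evidence for this behavior is narrow, and weaker enzymes may separate only on galactose. Investigators should always run both plates, verify the variant's expression and measure its remaining activity.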